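It is tempting to write off a gut bacterium as noise when it appears after sorting with a sugar-binding protein but is undetectable beforehand. Sorting can bring rare, real binders into view, however, and pure cultures let you test them. Filters designed for plentiful positives tend to erase scarce ones.

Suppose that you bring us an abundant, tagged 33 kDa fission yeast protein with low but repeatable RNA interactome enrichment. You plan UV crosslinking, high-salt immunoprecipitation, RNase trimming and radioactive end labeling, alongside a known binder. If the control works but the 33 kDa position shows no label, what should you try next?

That readout lets the majority define a positive, leaving any distinct minority unexamined. Requiring the expected mass resembles requiring detection before sorting, and the rare bacterium's counterpart is a minor RNA-binding form that runs elsewhere. You could abandon a real hit. With so little precedent, we can only suspect this for your protein.

Before growing more cells, bring us the uncut membrane. We will image it and probe for the tag, using long exposures to find minor species. Don't label an off-size band a contaminant until we have compared the images, including untagged and no-UV lanes. We score each matching species against its own unsaturated tag signal.

Fragments made after lysis can also carry label, and their tag bands appear without UV too. Before reporting a subpopulation, especially below 33 kDa, exclude cleavage with a lysate time course, with and without protease inhibitors. Report the blank main band as inconclusive, since it may hold RNA that labels poorly.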